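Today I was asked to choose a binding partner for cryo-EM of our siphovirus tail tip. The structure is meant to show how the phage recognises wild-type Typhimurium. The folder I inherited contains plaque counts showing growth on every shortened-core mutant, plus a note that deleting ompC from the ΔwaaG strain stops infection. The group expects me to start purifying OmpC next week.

I could end up solving the wrong complex. Shortening the core strips off O-antigen too, so OmpC may matter only once uncovered, while wild-type infection needs a sugar. Before purifying anything, I will test ΔwaaB, which lacks the branch galactose, and confirm its normal O-antigen ladder on a gel. I will also delete ompC from smooth cells and measure plaquing and adsorption throughout, including on sensitive strains. If ΔwaaB resists and complementation rescues infection, LPS belongs in my structural plan. Continued sensitivity would clear only that galactose.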